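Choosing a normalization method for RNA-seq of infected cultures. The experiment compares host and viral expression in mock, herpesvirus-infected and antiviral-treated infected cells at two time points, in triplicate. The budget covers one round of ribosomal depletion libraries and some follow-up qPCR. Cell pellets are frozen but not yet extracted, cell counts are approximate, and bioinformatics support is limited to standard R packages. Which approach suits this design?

Use DESeq2 with size factors estimated from host genes only, and add spike-ins to check for global host shutoff, which that normalization hides.

1. Add equal ERCC spike-in amounts to each lysate before extraction. Save some lysate for single-copy host DNA qPCR to correct your approximate cell counts.
2. Map to a combined genome and pass host genes to controlGenes in estimateSizeFactors. Host changes are then relative to the typical host transcript.
3. Report total viral reads per million spike-in reads too, corrected for host DNA, since shutoff inflates both host-normalized viral values and the viral fraction of each library.
4. Compare the host results with DNA-corrected spike-in scaling, and use that for per-cell conclusions if replicates show a consistent global shift.

Validate key genes by qPCR against 18S in undepleted RNA, because GAPDH and actin often fall during infection.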